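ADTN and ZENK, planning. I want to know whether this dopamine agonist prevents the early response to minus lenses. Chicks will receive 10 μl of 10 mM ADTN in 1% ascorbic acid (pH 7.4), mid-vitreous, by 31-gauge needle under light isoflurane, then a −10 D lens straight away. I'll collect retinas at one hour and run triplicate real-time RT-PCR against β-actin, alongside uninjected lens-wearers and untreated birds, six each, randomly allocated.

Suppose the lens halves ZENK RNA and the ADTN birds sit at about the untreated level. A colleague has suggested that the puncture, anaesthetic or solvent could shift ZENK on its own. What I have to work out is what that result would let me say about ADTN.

The injected birds differ from the other lens-wearers in anaesthesia, puncture and solvent as well as ADTN, and ZENK is an immediate early gene that can respond within an hour. The colleague's concern is therefore reasonable. To explain the whole result, however, the procedure would have to roughly double ZENK across the sampled retina.

Brief, light isoflurane wears off within minutes and would tend to reduce visually driven expression. A fine needle can induce ZENK near the wound, but a clean mid-vitreous injection injures very little of the retina. The ascorbate is neutralised and diluted roughly twentyfold, to a few millimolar, in tissue normally exposed to substantial ascorbate. These could contribute, but a full doubling is less likely than an effect of ADTN, which would reach roughly 0.5 mM if evenly mixed, ample to activate dopamine receptors. Because the design has no vehicle group, this remains a judgement of plausibility.

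A second question is what prevention means. ADTN might interrupt the lens signal, or it might raise ZENK independently while the lens still lowers it. Either could produce a value near the untreated level. This limits claims about mechanism, although the net fall would be absent in both cases.

The result would support saying that ADTN injection prevents the net fall in retinal ZENK RNA after one hour of minus-lens wear, with ADTN itself the likeliest cause. The report should state that the comparison birds were uninjected. Adding six lens-wearers given the same anaesthetic and ascorbate injection would secure the attribution, and their ZENK should stay near the reduced level. ADTN without a lens would help distinguish blocking from offsetting. Neither comparison would establish prevention of myopia, which requires later measurements of refraction and axial length.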